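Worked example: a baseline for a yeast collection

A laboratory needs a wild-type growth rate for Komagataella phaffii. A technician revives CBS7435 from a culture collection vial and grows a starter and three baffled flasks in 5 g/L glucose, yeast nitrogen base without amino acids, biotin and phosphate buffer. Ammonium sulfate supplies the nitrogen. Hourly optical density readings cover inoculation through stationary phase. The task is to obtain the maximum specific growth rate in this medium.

Begin with the identity of the strain, since it determines whether the medium is adequate. A recipe lacking amino acids can give a misleading rate with X-33, which is marketed as wild type but has an impaired His4 enzyme (C557G) and more than 70 further mutations from its parent, GS115. That strain needs histidine in both starter and flasks to reach its maximum.

The vial here contains CBS7435, also called Y-11430. It is the unmutagenized ancestor, makes its own histidine normally, and is the appropriate wild-type reference. The existing readings can therefore be analyzed directly.

1. Subtract the medium blank and correct for any dilutions made to stay within the photometer's linear range.
2. Plot ln(OD) against time for each flask.
3. Fit the straight portion, leaving out the lag and the approach to stationary phase. Its slope is µ, and the doubling time is ln(2)/µ.
4. Report the mean and standard deviation of the three slopes, together with the strain, medium and temperature.

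No supplement or repeat experiment is needed.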